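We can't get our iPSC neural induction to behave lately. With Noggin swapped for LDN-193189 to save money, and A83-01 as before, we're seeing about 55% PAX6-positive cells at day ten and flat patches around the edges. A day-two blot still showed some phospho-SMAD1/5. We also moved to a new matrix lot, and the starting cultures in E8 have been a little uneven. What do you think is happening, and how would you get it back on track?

My best bet is incomplete BMP inhibition since the switch to LDN. Residual phospho-SMAD1/5 fits that, as do flat edges, where cells respond most to BMP and tend to become non-neural ectoderm or neural crest. LDN normally replaces Noggin well, so suspect the dose or the stock. Make fresh single-use aliquots, check the molecular weight for your salt form, and add it to warm medium with daily feeds. The usual dose is 100 nM, but some lines need 250 nM.

Next I'd suspect the starting cultures, since differentiated cells and sparse patches give the same flat growth. Use clean cultures at 70 to 80% confluence, ideally over 90% OCT4-positive, or thaw an earlier vial. Seed single cells at about 200,000 to 250,000 per cm² with 10 µM Y-27632 overnight, and induce only once the sheet is confluent. The matrix is third, probably acting through uneven attachment, though it could also explain your E8 cultures. Check that the dilution suits the new lot.

To separate these, run one plate from a single cell suspension with your current LDN, fresh LDN at 100, 250 and 500 nM, and your old Noggin condition. Keep A83-01 constant, and repeat the 250 nM condition on the old matrix or another lot. Photograph attachment before induction, blot on day two, and stain on day ten for PAX6, OCT4, TFAP2A and SOX10, aiming for at least 80% PAX6.

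If fresh or higher LDN rescues it, keep the lowest effective dose. If only the other matrix helps, replace the lot. If Noggin fails too, look to the cells, and check mycoplasma and karyotype. Persistent OCT4 would also make me replace the A83-01, which keeps poorly in solution.

Should SOX10-positive edges remain despite good BMP suppression, add 2 µM XAV939 for the first few days, provided you want forebrain identity. If only Noggin works, LDN plus a reduced Noggin dose may still save money.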